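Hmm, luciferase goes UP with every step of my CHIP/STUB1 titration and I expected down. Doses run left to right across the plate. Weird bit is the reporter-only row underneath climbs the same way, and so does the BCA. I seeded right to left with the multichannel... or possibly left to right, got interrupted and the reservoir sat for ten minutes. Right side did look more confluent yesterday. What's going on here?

You almost certainly have a seeding gradient. The reporter-only row has no added CHIP yet climbs too, and both the BCA and yesterday's confluence say there were more cells on the right. Cells settle substantially in ten minutes, and that can skew the plate whichever direction you went.

To see what's salvageable, divide each titration well by the reporter-only well in the same column, and separately compare light per µg protein in the two rows. A downward trend would fit your expected repression, while a flat one means no detectable effect. Treat either as provisional, because density also changes transfection efficiency.

For the repeat, mix the suspension just before pouring and again every couple of dispenses, especially after an interruption. Leave the plate level at room temperature for 15 to 20 minutes before incubating, fill the outer wells with PBS, and check for even confluence before transfecting. Scatter triplicates of each dose across the plate so that position can't mimic dose, keep total DNA constant with empty vector, and include Renilla.

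If a CHIP trend remains on an even plate, run the same titration against constitutive firefly before interpreting it, since CHIP can affect the folding and turnover of luciferase itself.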